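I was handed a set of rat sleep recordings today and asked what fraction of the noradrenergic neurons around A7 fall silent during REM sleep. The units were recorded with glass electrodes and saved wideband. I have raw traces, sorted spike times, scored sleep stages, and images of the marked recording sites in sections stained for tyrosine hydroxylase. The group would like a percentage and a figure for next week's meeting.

My percentage depends mostly on which cells enter the denominator. I cannot choose them by REM silence, since that would build in the answer. Taking broad spikes is tempting, but an ordinary spike stretched throughout would qualify, and such cells might keep firing in REM. Insisting on a notch could lose me most of the likely noradrenergic cells. I need to find troughs that arrive late relative to the first phase.

I will hide the sleep-wake firing, filter every trace at 0.3–3 kHz, average each unit's spikes and point the main peak upward. With one definition of onset, I will measure D2 up to the baseline crossing after the peak and D3 up to the trough that follows. Then I will calculate D3/D2, which cancels overall stretching. Ordinary spikes should come out near 1.5. If they do not, I will revisit my landmarks and filter.

Next I will plot D3 against D2, looking for a tight line of ordinary cells with candidates scattered above it. I will start with a ratio cutoff of 1.7 and move it into the gap in my histogram, since that value has not been independently validated. If I find no gap, I will tell the group that these waveforms do not support a split.

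A candidate, notched or smooth, enters my denominator only if its site lies among tyrosine hydroxylase-positive neurons. All remaining units go in the other group.

Faster firing can nudge the ratio upward, so I will then recompute it across states and rates. Regular waking discharge near 1 Hz, with an interval coefficient of variation no greater than 0.5, would support my assignments.

Finally, I will apply a definition of silence fixed in advance, plot each cell's rate by state, and calculate the percentage, repeating it with borderline cells reassigned. I will describe the cells as putative noradrenergic, because confirming them would take juxtacellular labeling.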